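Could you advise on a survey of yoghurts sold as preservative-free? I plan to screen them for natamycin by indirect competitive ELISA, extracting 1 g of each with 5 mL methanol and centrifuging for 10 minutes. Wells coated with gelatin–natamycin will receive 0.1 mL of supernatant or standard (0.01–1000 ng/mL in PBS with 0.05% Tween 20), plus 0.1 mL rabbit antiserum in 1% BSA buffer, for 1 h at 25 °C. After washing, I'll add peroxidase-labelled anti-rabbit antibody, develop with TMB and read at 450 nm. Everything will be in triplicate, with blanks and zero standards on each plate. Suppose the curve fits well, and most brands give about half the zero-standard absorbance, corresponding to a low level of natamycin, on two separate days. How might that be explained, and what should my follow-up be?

Your samples and standards reach the antibody in very different liquids. A few percent methanol would usually be tolerated, but your protocol has no dilution step. Mixing 1 g of yoghurt with 5 mL methanol gives roughly 85% methanol, so adding an equal volume of antiserum leaves over 40% in the well, while the standards contain none. That is ample to weaken antibody binding and could readily halve the signal. Extracted acid and lipid may add to the effect.

In a competitive assay, any loss of binding reads as natamycin. A well-fitting curve, buffer blanks and agreement between days cannot expose this, and similar low readings across unrelated brands are just what a shared solvent effect would produce.

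The likeliest explanation is therefore methanol interference, and you shouldn't report these brands as positive. First run a mock extract, with water replacing yoghurt, alongside an extract of yoghurt known to be natamycin-free. I'd expect both to show similar suppression. Then dilute extracts about tenfold in PBS–Tween, giving roughly 4% methanol in the well, and prepare standards in identically diluted blank extract. Check spike recovery and the resulting detection limit, and confirm any remaining positives by LC–MS/MS before questioning a label.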